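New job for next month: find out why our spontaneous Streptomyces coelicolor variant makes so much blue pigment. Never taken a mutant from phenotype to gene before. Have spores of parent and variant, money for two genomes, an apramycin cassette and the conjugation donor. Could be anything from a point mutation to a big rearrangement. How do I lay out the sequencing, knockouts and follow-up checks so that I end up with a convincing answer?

Sequence first, then recreate and reverse the best candidate.

1. Purify both strains and confirm that the phenotype is stable.
2. Sequence both with accurate long reads at 50 to 100-fold coverage, adding Illumina if affordable.
3. Compare assemblies and read depth, since chromosome-end deletions and amplifications are common. Prioritize actinorhodin regulators, rpoB and rpsL, and confirm by PCR and Sanger sequencing.
4. Knock out the candidate in the parent, using a nonmethylating donor such as ET12567/pUZ8002. Verify three independent double crossovers.
5. Complement the variant and knockout alongside empty-vector controls. The knockout needs a second marker, such as hygromycin.
6. Swap exact alleles for missense changes, which knockouts may not mimic. For rearrangements, restore deleted genes or add copies of amplified ones. If you disrupt a tandemly duplicated gene, map each insertion before interpreting unchanged pigment, since every clone might miss the copy that matters. Check any missed copy's upstream region with a reporter.

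Throughout, measure actinorhodin at 640 nm in 1 M KOH extracts, normalized to biomass.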